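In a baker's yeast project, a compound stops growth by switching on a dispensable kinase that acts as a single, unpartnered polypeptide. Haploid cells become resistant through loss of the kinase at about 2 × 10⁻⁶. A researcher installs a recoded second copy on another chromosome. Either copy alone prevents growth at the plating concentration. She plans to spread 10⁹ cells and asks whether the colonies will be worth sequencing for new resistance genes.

Begin with what a cell needs in order to form a colony. It must either lose the drug-activated kinase activity or acquire resistance elsewhere.

If the target were an oligomer, one faulty copy could supply subunits that trap the normal protein, and resistance might remain as common as before. This kinase has no partner subunits to trap. After one copy fails, the other still stops growth, so the conventional requirement for two hits holds.

Let f be the frequency of losing one copy. For independent losses, the fraction lacking both is approximately f². Let g be the frequency of resistance elsewhere. Plating N cells then gives about N × (f² + g) colonies.

Here f² is 4 × 10⁻¹², so double losses contribute about 0.004 colonies among 10⁹ cells. Recoding makes copying a mutation between the loci unlikely. Any other route with a frequency near 10⁻⁸ would contribute about ten colonies.

She should therefore proceed as planned, drawing the cells from independent cultures, confirming resistance by restreaking, and sequencing the confirmed isolates alongside their parent.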